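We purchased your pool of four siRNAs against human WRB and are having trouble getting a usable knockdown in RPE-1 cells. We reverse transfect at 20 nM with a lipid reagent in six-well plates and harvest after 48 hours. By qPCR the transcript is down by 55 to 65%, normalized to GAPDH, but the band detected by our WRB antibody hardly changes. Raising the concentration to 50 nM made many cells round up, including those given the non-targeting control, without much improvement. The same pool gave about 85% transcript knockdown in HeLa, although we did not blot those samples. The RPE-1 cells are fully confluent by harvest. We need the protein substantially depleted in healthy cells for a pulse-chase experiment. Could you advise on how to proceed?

The most likely explanation is that existing WRB protein outlasts your 48 hour experiment, particularly as confluent RPE-1 cells stop dividing and no longer dilute it. We suggest a longer knockdown in growing cells.

- Return to 10 to 20 nM, since rounding with the control indicates transfection toxicity at 50 nM. Seed about 50,000 cells per well without antibiotics, and change the medium the next morning.
- Split at 48 to 72 hours, transfect again, and blot on days 4 and 6, keeping cells below about 80% confluence.
- Aim for at least 80% transcript loss. Your HeLa result shows that the pool is active, so if RPE-1 falls short, titrate the lipid with a positive control siRNA or try another reagent.

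The other main possibility is that the band is not WRB, which runs near 19 kDa. The quickest check is to blot HeLa cells after 72 to 96 hours of knockdown. If the band persists despite 85% transcript loss, validate the antibody against a knockout or overexpression lysate. Blotting for CAML also helps, as it usually falls when WRB is lost.

If depletion remains inadequate, consider electroporation or inducible CRISPR interference. For the pulse-chase, use the earliest day with good depletion and match cell densities, since confluence affects label incorporation.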